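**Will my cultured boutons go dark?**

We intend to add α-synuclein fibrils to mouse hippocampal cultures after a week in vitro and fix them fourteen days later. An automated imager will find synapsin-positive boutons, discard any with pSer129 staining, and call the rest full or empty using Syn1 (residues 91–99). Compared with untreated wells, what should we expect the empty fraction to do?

**Accepted answer**

It depends on whether your one probe has equal access to its target in both conditions. Binding counts exposed sites, so covering them looks just like removing protein. The dye thioflavin T can stay dim in a tube rich in amyloid-beta fibrils when an amphipol polymer is present, possibly because the polymer coats them, and that gets mistaken for inhibition.

In your treated wells, aggregation could obscure residues 91–99, which lie at the margin of the fibril core. Discarding pSer129-positive boutons doesn't exclude this. I'd expect the empty fraction to rise, perhaps well beyond the truth, though I'm extrapolating from thin evidence in brain sections.

Confirm any Syn1 depletion with an antibody to the distant C-terminus, such as Syn9027 (130–140), because masking may mimic loss. Use sister wells, and check that both antibodies label similar fractions without fibrils. Make intensity your main readout and vary the cutoffs, since moderate dimming can tip many boutons into "empty". Trust a decline seen with both, and report any Syn1-only excess as possible masking.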